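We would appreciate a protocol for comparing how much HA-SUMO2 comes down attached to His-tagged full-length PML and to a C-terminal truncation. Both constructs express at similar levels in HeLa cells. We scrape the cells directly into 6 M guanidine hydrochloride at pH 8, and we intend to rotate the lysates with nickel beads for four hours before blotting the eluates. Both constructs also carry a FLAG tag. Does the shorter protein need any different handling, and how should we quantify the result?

You can handle both proteins the same way, using your normal procedure.

Truncations need extra care when they spend hours in native mammalian lysate. Ordinary cocktails inhibit the proteasome poorly, so a shortened protein may be selectively lost even in the cold, and MG-132 is a sensible precaution. Your cells go straight into 6 M guanidine, which unfolds the proteasome along with other cellular enzymes. Adding MG-132 to that buffer would accomplish nothing. SUMO stays with PML because the attachment is covalent.

1. Prepare equal numbers of cells for each construct. Include cells expressing HA-SUMO2 without His-tagged PML to measure background.
2. Just before lysis, take a small portion of each culture, or a matched well, into hot SDS sample buffer as the input. This avoids the precipitate that guanidine forms with SDS.
3. Lyse the rest in your guanidine buffer with 10 mM imidazole and no EDTA. Sonicate to reduce viscosity, and clear by centrifugation.
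4. Add equal volumes of nickel beads and rotate for four hours at room temperature.
5. Wash once with lysis buffer and then three times with buffered 8 M urea to remove the guanidine and noncovalently associated proteins.
6. Elute in SDS sample buffer containing 250 mM imidazole.
7. Blot inputs and eluates for HA and FLAG, keeping exposures within the linear range. Confirm that HA-SUMO2 expression is comparable between cultures.
8. Subtract the control eluate's HA signal from each sample's HA signal, and divide by the total FLAG signal recovered in that sample. Compare this ratio across independent transfections.

A reproducibly lower ratio for the truncation means that it carried less SUMO2 per recovered protein when the cells were harvested. You can interpret that difference as usual, without attributing it to degradation during the bead incubation.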